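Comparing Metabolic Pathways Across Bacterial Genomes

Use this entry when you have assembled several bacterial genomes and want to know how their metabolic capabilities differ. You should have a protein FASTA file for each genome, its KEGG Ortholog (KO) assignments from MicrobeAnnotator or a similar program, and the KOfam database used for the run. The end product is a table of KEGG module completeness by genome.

1. Check how your annotator handles profiles without bit score thresholds. MicrobeAnnotator v2.05 accepts all their hits, however poor, and one false KO can complete a short module. KofamScan and anvi'o skip them by default, making step 2 unnecessary.

2. Identify these KOs in your release's metadata and purge them. This is the essential correction, since bad calls also carry the KOfam label.

3. Readmit only hits that equal or exceed the lowest score among the profile's own source sequences, because e-values alone cannot separate related functions. Failing that, label affected modules unassessed.

4. Enforce thresholds wherever they exist, since each is tailored to its profile.

5. Revisit unannotated proteins in the unfiltered output, because divergent homologs can fall short. Collect hits reaching half the threshold with e-values of 1e-5 or less. Accept only a unanimous KO, as disagreement leaves the function ambiguous.

6. Rebuild the table from each protein's lowest-e-value accepted hit, so each counts once.

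7. Compare old and new tables and examine alignments behind important calls, because these rules were validated only computationally.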